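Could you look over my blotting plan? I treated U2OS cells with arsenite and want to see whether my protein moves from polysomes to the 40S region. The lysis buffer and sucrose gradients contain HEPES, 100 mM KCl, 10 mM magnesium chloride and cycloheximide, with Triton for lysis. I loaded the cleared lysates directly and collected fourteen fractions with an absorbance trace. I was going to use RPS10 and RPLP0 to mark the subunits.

Ribosomal proteins mark a subunit only while they remain attached, and some need magnesium to stay there. Adding around 30 mM EDTA appears to release essentially all RPS10 and some RPLP0, making rRNA necessary for locating subunits. Your samples stayed in magnesium without a chelator, so both markers are suitable. Blot the fourteen fractions and input for your protein and both markers, and align them with the trace. The 40S peak will contain RPS10 with little RPLP0. Compare your protein's share there with and without arsenite.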